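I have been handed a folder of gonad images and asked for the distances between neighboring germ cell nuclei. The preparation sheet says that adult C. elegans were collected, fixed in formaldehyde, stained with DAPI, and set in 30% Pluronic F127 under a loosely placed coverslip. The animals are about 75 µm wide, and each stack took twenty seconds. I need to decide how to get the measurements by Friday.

My first question is whether a nucleus could have changed position between slices. That would be a serious worry with living adults, which crawl through this gel at around 120 µm per five seconds. Even 40 µm spacers leave about 24 µm. To get down to 1–2 µm, I would need 30 µm beads and a coverslip pressed onto them, squeezing the animals to half their width or a little less. They cope well with that for ten minutes or so.

But the sheet says these worms were fixed. They cannot crawl, so the gel only has to support them. Flattening them would gain me nothing and could alter the very distances I need.

I will use the existing stacks, segment the nuclei, convert their centroids to microns with the voxel calibration, and calculate nearest-neighbor distances. I will then summarize by animal. Labs have mixed experience with these gel mounts, so I would test those movement figures with a time-lapse before any live work. Today my routine look for stage drift will do.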